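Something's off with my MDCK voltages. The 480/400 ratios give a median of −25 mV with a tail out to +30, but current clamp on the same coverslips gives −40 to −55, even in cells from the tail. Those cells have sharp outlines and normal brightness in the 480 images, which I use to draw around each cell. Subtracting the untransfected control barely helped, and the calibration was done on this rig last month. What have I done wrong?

My best bet is that your outlines include intracellular sensor that shows up mainly at 400 nm. With an ASAP-type sensor, that lowers 480/400 and reads as depolarization while the 480 image looks fine. The amount varies between cells, which would explain the tail. Trust the current clamp for now.

Open the 400 images of five tail cells beside five that read correctly, using the same display range, and overlay your outlines. Then check these in order:

1. Bright puncta or a perinuclear patch suggest internal sensor, probably in acidic compartments where protonated GFP excites at 400 rather than 480, or autofluorescence in stressed cells. An average untransfected blank removes neither, since those cells lack both the sensor and the transfection stress. Reanalyze with a membrane band about 1 µm wide, traced on the 480 image. Remove stretches that touch puncta at 400 and use the same mask in both channels. If the tail collapses, you have your answer. Next time, less DNA or a low-expressing stable line may help, but keep measuring only the membrane.

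2. Diffuse haze, or a tail concentrated in one part of the field, points to background or uneven illumination. Subtract local background and flat-field each channel before dividing, and image in saline, since medium fluoresces at 400.

3. Displaced or blurred outlines at 400 mean the channels don't match. Register them or apply a focus offset.

4. If the tail disappears but the median stays off, suspect the calibration. The relative output of the two excitations can drift within a month, so check that along with exposures, bath pH and temperature. A fluorescent reference slide imaged each session will catch future drift.

If the images don't settle it, voltage clamp a few cells, including some from the tail, and image from −100 to +40 mV. Choose isolated cells, since coupled neighbors compromise the clamp. A similar scaling error in every cell indicates calibration drift, while curves compressed mainly in tail cells indicate contaminating fluorescence.

Whichever mask you settle on, apply it to the calibration images too, because the old curve won't carry over. You may well rescue this dataset without another experiment.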